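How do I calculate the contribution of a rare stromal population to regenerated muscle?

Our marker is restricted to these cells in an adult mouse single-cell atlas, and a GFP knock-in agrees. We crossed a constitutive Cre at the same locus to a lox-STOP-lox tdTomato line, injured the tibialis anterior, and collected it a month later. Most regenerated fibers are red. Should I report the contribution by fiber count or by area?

Neither measures contribution unless the muscle and its stem cells were unlabeled before injury. They may have been red since their ancestors expressed Cre in the embryo.

Your GFP allele cannot exclude this, because its signal fades after transcription stops. At Tnfrsf17 (BCMA), for instance, a direct reporter picks out only antibody-secreting cells, while constitutive Cre colors the whole mouse. The likely cause is a short spell of transcription in 4- to 8-cell embryos.

Pull embryo transcriptomes and inspect your marker in oocytes, zygotes, every cleavage stage, morulae, blastocysts, and the stages during and just after implantation. Avoid averaging, which can bury a short peak. Early transcripts are only a warning, as there is no established threshold for recombination.

Then examine uninjured muscle, satellite cells, blood and liver from Cre carriers and Cre-negative reporter littermates. If carriers alone are broadly red, suspect embryonic activity and drop the contribution claim for now. Repeat with CreERT2 induced in adults, include uninduced controls, and confirm stromal restriction before injury. At that point, counting red fibers becomes informative.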